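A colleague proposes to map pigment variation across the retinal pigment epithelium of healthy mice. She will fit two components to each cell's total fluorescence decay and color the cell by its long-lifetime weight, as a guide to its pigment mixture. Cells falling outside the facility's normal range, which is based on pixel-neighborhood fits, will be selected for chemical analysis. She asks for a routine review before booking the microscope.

My main concern is that she could select cells on fitting noise. In healthy human pigment epithelium, an individual cell's component lifetimes and weights repeat poorly despite pooling, although their image averages repeat well. The normal range is a second problem. Whole-cell fits in that tissue give longer mean lifetimes than neighborhood fits. I suspect better coverage of the decay's tail is responsible.

Mice may behave differently, and results already vary across laboratories. She should analyze a few recordings by both methods, then make separate maps from forward and backward scans to see whether the same cells stand out.

For each complete cell, she should drop the one-pixel edge, sum the histograms and compute phasor coordinates g and s at the laser repetition frequency. These repeat very well in human cells, though they are not themselves pigment fractions. Maximum-likelihood fits with at least 300 photons can supply image-average components. The normal range needs recalculating by the same procedure at comparable counts.

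I recommend booking the pilot and selecting cells from phasor maps, adding weight maps only if they reproduce between scans.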